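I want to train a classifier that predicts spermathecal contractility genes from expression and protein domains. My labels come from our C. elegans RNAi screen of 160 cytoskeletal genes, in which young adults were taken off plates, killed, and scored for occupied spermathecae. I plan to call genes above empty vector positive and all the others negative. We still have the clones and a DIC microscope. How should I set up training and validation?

First rebuild your negative class, admitting only genes whose knockdowns also ovulate normally in immobilized worms. Animals that roamed until death can have baseline occupancy despite failing most transits when restrained, possibly because locomotion helps clear embryos. Your current labels could teach the model to reject true regulators, and validation against those labels would conceal the error.

Relabel the baseline genes as unknown, promoting any with embryo fragments. Film paralogs and pathway partners of hits, plus a random sample. Evidence for these misses is scant, and the random sample will indicate how common they are in your screen.

Use 5% agarose pads with 0.05 µm polystyrene beads, capturing first ovulations every second until exit or for 30 minutes. Start with five animals, which catches most severe defects, and extend to ten or more after anything unusual. Treat incomplete transits as failures. Compare timings and failures (Fisher's exact test) with matched controls, which must nearly always finish.

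Then fit a regularized model, cross-validating by gene family and omitting unknowns. Flag movie-only positives as defective under immobilization. Without filming, describe the model as predicting raised occupancy in freely moving worms.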